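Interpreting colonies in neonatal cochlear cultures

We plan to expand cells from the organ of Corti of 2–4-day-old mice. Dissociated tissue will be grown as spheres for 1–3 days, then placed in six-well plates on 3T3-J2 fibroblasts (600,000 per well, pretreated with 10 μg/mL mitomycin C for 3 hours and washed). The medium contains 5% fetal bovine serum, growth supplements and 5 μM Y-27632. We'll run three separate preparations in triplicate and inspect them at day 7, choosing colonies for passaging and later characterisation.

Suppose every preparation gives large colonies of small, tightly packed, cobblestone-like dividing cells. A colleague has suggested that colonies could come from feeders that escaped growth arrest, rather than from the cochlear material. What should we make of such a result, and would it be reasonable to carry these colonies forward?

Let's start with what a feeder cell goes through. It spends three hours in 10 μg/mL mitomycin C, accumulating DNA crosslinks that remain after we wash the drug away. It then spreads and secretes factors, but stalls when it tries to replicate. This is a full-strength arrest treatment, and neither serum nor Y-27632 repairs that damage.

With 600,000 feeders per well, we could imagine an occasional survivor. To explain our result, though, survivors would have to recover promptly, form large colonies within a week in every preparation, and look epithelial. An escaped 3T3 cell produces spindle-shaped or stellate cells in loose patches. Even crowded 3T3 cells, which can look polygonal, are a poor match for compact islands of small dividing cells that push the surrounding feeders aside.

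Now we follow a cochlear cell. It is dissociated, spends one to three days among neighbours in a sphere, and settles onto a supportive layer while ROCK inhibition helps it survive. Neonatal supporting cells and nearby epithelial cells can still divide, and these conditions favour exactly the cobblestone growth described. A sphere also gives the colony a multicellular head start. The remaining question is what the cell has become by day 7, since it may have lost some cochlear character or come from adjacent nonsensory epithelium. That is quite plausible, but it affects what we call the colonies, and the planned characterisation addresses it.

So we should read these as proliferating epithelial colonies from the cochlear material, and it is reasonable to carry them forward. Feeder escape is very unlikely to explain them. We can pick compact, sharply bordered colonies, keep a feeder-only well alongside as a cheap check, and stain for E-cadherin or cytokeratin together with Sox2. We should call them hair cell progenitors only once markers and differentiation support it.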